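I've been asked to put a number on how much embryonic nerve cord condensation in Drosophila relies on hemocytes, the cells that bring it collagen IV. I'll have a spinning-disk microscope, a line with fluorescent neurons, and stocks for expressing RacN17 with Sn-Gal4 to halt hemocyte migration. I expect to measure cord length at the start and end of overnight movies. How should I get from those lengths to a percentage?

The arithmetic is easy. For each embryo I'll divide the length lost by the starting length, then calculate 100 × (1 − mean test shortening / mean control shortening).

What matters most is which embryos I use as the test group. RacN17 leaves hemocytes piled in the head, where they can carry on secreting and signaling. Condensation can nearly stop, although it is only reduced when the cells are absent. I could get a figure close to 100 percent that partly measures harm done by the trapped cells.

So I need srp^AS in my neuronal marker line, even though the crosses will delay me. I'll use a hemocyte label to make sure that the head is empty as well as the cord, and film the mutants beside controls of the same age. Even that figure may be biased, and it won't single out collagen, since all hemocyte functions disappear together.

I'll use RacN17 to ask whether dispersal matters, and calculate the percentage from the verified hemocyte-free embryos.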